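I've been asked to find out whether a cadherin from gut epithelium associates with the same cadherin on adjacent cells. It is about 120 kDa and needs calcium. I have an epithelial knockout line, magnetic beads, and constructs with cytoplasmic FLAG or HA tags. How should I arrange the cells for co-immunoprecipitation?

One construct per population is the natural choice, though dividing up an assembly can remove support that binding needs. Some baits retrieve a partner from adjacent cells only if that partner also sits in their own membrane, so bait-only cells give a false negative.

That failure requires the bait cell to lack the partner. Here bait and partner are the same protein. Every FLAG cell already has copies to lie side by side, so separating the tags deprives it of nothing.

I'll therefore transfect the constructs separately, mix after 24 hours and co-culture for 48, keeping calcium present. Then I'll precipitate FLAG and blot for HA, against the usual no-bait and combined-lysate controls.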